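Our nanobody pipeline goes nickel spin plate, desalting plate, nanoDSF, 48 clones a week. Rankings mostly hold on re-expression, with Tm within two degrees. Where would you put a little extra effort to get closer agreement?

I'd put it into making the final buffer consistent, with a reference nanobody to show whether that helps. Agreement within two degrees across independent plate preps is already respectable, though, and good enough for picking winners.

In order, this is what I'd do:

1. Run two controls each week. Use a frozen aliquot of one purified nanobody, plus the same clone taken through the whole pipeline. If only the fresh prep wanders, look at expression and purification. If both move together, look at the measurement or dilution buffer.
2. Tighten the desalting. Variable imidazole and salt carryover can shift Tm, so load the same volume onto the centre of each bed, stay comfortably below the maximum, and equilibrate fully with one large batch of buffer. As a quick test, desalt eight samples a second time and melt both versions at matched concentration. If they agree, leave the desalting alone. Nickel or other stray metal can stay bound through desalting and might raise Tm, so also melt those eight with 1 mM EDTA at the same pH. If Tm shifts beyond replicate scatter, include EDTA routinely and note it with your results.
3. Bring samples to a similar concentration, say 0.2 to 0.3 mg/mL, and spin before loading. Many nanobodies aggregate as they unfold, so differences in yield can become differences in apparent Tm.
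4. Fix the ramp and analysis. Use 1 °C/min and the same readout every time, normally the first derivative of the 350/330 nm ratio. Flag shoulders and double peaks, since the software may choose a different one each run.
5. Keep induction and harvest conditions constant. Incomplete disulfide formation gives a less stable population, particularly with cytoplasmic expression. For repeat offenders, check intact mass or free thiols under denaturing conditions.

Before changing anything, plot the Tm differences from your existing repeats against yield differences, plate position and week. That costs no bench time and may point straight at the step responsible.

For the final five or so candidates, I'd average three independent preps, adding gel filtration if the choice is close. Elsewhere, treat clones within two degrees as tied and let affinity and yield decide.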